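A mouse that seems nearly normal just after deletion of its kidney transporter LAT4 might persuade you that the transporter does little. In fact, the cells retain the protein for weeks after losing the gene. Applying a disabling treatment does not establish that the activity has gone.

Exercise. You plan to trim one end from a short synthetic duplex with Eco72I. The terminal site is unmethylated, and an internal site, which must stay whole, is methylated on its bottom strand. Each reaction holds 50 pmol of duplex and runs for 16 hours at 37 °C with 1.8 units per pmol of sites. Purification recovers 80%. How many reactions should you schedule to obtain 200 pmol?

Solution. Answering five assumes that a protective change works absolutely. Such changes often leave enough activity to matter. The methyl group, like the deletion, is the treatment, and internal cutting is the activity that lingers, so five reactions would leave you short. Waiting helps in the kidney, where protein decays, but offers nothing here, where the mechanism is unknown.

On short single-site duplexes, this dose and time cut roughly half of hemimethylated DNA, no matter which strand bears the methyl group. Unmethylated sites are cut completely, and fully methylated ones resist. Provisionally expect 50 × 0.5 × 0.8 = 20 pmol per reaction, and schedule ten. Your two-site substrate may differ, so pilot it first with the internal site methylated on neither, each and both strands. To get by with five or six reactions, order both strands methylated there.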